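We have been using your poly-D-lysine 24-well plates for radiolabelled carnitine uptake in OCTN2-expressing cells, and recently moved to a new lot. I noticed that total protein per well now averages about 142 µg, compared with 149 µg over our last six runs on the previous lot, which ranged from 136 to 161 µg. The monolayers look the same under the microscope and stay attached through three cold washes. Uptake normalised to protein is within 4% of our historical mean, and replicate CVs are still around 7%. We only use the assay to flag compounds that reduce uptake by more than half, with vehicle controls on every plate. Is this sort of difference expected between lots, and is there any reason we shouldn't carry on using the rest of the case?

Yes, a difference of that size is expected, and I see no reason not to use the rest of the case. Your new average of 142 µg is about 5% below the previous one and comfortably within your range of 136 to 161 µg. Ordinary variation in seeding, passage number or the protein assay could account for it, so it may not reflect the plates at all.

The measures that matter for your assay are all reassuring. The monolayers survive washing, normalised uptake is within 4% of its historical mean, and replicate precision is unchanged. Because you compare compounds with vehicle controls on the same plate, a small shift in cell mass cancels out, and with CVs around 7% you have plenty of room to detect a reduction of more than half.

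There is no need for a separate lot comparison or any change to your protocol. Just note the lot number and changeover date in your records and carry on with your usual acceptance criteria.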